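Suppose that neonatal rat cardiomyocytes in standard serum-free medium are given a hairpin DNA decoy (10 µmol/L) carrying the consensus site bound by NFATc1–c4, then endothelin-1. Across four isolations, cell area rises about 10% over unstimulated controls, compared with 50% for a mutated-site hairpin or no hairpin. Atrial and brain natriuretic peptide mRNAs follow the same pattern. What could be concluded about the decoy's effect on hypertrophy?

Your key comparison is with the mutated hairpin. Endothelin-1 increases area by 50% with that hairpin or with none, but by only 10% with the decoy, so about four-fifths of the induced growth is lost. The natriuretic peptide mRNAs provide separate evidence that the hypertrophic gene programme is suppressed too, which a change in cell spreading alone would not readily explain.

I would consider whether 10 µmol/L DNA could simply make the cells unwell or interfere with endothelin signalling. That is a substantial concentration, but the mutated hairpin supplies the same load of similar DNA and leaves the response intact. Toxicity would have to be both strong and dependent on the few altered bases. With treated cells still slightly larger than unstimulated controls, and the pattern holding across four isolations, that is an unlikely explanation.

The other question is whether the decoy acts through NFAT itself. Its GGAAA-type core can resemble sites for other transcription factors, and mutating it could remove their binding as well. However, another factor would have to account for most of the effect to change the interpretation, whereas calcineurin–NFAT signalling is a well-established driver of this response. NFAT sequestration is the likeliest mechanism, and an NFAT reporter or Rcan1.4 mRNA measurement would confirm it more directly.

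You can conclude that the decoy inhibits endothelin-1-induced hypertrophy in these cultured neonatal cardiomyocytes in a sequence-dependent way, reducing the area increase by about 80% and similarly blunting the marker genes. This supports a major role for NFAT-dependent transcription. Because NFATc1–c4 share the site, it doesn't identify which family member matters, and it applies to prevention in culture, leaving reversal of established hypertrophy untested.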